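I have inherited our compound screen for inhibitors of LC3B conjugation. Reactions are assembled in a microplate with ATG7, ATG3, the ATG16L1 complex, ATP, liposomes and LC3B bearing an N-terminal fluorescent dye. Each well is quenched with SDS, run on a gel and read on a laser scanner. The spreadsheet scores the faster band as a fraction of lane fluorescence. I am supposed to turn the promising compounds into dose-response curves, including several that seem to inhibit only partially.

What does the scanner actually count? The dye follows every form of LC3B, including the soluble AMPylated intermediate made by ATG7 and ATP. That can run with LC3B-II, so a complete block downstream of ATG7 could look partial. Wells lacking ATP would lose both species and falsely reassure me. Nor can I subtract a constant, since the intermediate may build up as conjugation slows.

I need fresh reactions, because SDS has dissolved the old liposomes. I will include no-ATG3 and no-liposome controls, transfer everything to ultracentrifuge tubes and spin at about 180,000 × g for 30 minutes. After removing each supernatant completely, I will make both fractions up to the same volume and scan matching loads.

My new score is 100 × fast pellet fluorescence / total LC3B fluorescence across both fractions. The control pellets will show nonspecific background.

The evidence for co-migration comes from TECPR1 reactions, so its extent with our ligase and labeled substrate is unknown. If the fast supernatant signal proves negligible across compounds and doses, I can return to direct loading.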